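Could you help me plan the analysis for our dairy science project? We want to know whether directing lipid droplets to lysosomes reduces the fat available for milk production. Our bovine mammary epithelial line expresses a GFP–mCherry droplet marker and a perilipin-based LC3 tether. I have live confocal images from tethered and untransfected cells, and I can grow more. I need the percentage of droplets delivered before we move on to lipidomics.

Most people would count red-only droplets after confirming GFP quenching at pH 4.5. However, forced lipid uptake can leave lysosomes too weakly acidic to quench GFP fully. Your tethered cells would be undercounted most, and that control would still pass.

1. Prioritize an independent location measurement. Add tagged LAMP1 and a lipid stain in spectrally separate channels, and score complete enclosure through each stack.
2. Replace untransfected controls with an equally expressed tether lacking LC3 binding, since perilipin domains can increase storage.
3. Define positives as background-corrected mCherry/GFP ratios above the neutralized 99th percentile. For each group, measure positivity among enclosed (s), free (b) and all droplets (p). Report 100 × (p − b)/(s − b), or direct enclosure percentages if s and b converge.
4. Assay surface LAMP1 without permeabilization, and cellular and medium triglyceride after six hours without serum. Mammary cells can secrete fat normally, so test whether SYT7 knockout removes any extra secretion. Lysosomal export means images understate total delivery.

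Evidence from other cell lines may not transfer. Consistently high s would support ordinary red-only counting.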